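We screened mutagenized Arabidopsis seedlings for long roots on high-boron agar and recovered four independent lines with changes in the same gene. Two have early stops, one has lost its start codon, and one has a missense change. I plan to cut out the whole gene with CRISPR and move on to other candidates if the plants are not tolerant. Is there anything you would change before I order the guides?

Short roots in that deletion could make you reject the right gene. Your alleles may retain or alter function, so complete removal could have the opposite effect on high boron, even while matching them on related stresses or reporters. Recreate the exact changes at the parental line's native locus, including the missense allele and an apparent null. Grow homozygotes beside the parent and original mutants on the screening agar and normal agar. A reconstruction matching its mutant establishes sufficiency. Use the deletion only to ask whether complete loss behaves the same way.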